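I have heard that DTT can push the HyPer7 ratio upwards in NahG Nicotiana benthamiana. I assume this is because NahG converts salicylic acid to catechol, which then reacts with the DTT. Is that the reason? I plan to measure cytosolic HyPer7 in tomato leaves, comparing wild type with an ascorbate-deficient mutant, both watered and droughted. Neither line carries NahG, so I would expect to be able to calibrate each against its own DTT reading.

The rise is real, but its cause is unsettled. In N. benthamiana, 10 mM DTT raises the ratio within three minutes in NahG cytosol and plasmodesmata. It also does so at wild-type plasmodesmata carrying targeted ascorbate peroxidase, where there is no NahG. DTT might react with something the transgenes introduce, such as catechol or haem, or it might push a strained redox buffer into making oxidants. The second explanation could apply to your mutant or to drought, so the absence of NahG does not settle your case.

What to do follows from how the reading arises. The ratio R = F488/F405 reflects the balance between oxidation and reduction of the sensor. After DTT, it reports the net result of everything DTT does in that tissue. Write this as D = W + d, where W is the water-treated ratio and d is the change caused by DTT. If H is the peroxide reading, the calibrated value of the water-treated leaf is

100 × (W − D)/(H − D) = −100 × d/(H − D).

With H above D, this is positive only when d is negative. A group in which DTT raises the ratio gets a negative resting score, and its other readings below H are understated too. W alone cannot reveal the sign of d, but you can measure it without knowing the mechanism. The reversal is not established in tomato, so proceed as follows.

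1. Take matched leaves from several plants in each of your four groups.
2. Infiltrate them with water or 10 mM DTT.
3. Image at three minutes with fixed settings, and calculate d from the raw ratios for each group.
4. If d is clearly negative in all four, measure H in each with 10 mM peroxide at three minutes, and use 100 × (R − D)/(H − D) as an operational index.
5. If any group lacks a clear drop, compare all four by dividing R by the mean ratio of well-watered, water-infiltrated wild type.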